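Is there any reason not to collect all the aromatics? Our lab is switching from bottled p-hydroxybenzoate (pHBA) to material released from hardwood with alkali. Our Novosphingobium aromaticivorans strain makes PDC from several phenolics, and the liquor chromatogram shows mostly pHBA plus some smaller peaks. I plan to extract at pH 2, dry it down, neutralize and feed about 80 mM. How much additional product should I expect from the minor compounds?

Accepted answer: Expect less product, possibly under half of what bottled substrate gives. Such an acidic extraction appears to collect other acids, which your chromatogram may miss. They all need base, and you can end up with about four cations per pHBA. At your loading that means over 300 mM ammonium, while this organism starts struggling around 100 mM.

Aim for selectivity. Shake the liquor twice with its own volume of ethyl acetate at pH 5.5, checking recovery. Then move the pHBA into plain water with about twenty washes, each one-eighth of the starting solvent volume, replenishing solvent as it dissolves. Concentrate those washes and neutralize with ammonium hydroxide, which is better tolerated than sodium hydroxide.

Now divide moles of ammonium added by moles of pHBA. You want close to 1, and a much higher value calls for repurification or dilution. Start near 45 mM feed, count ammonium from pH control toward your limit, and add portions that leave the culture below 20 mM pHBA.

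Ammonium's role has not been cleanly separated from that of organic inhibitors, so run bottled substrate alongside as a check.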